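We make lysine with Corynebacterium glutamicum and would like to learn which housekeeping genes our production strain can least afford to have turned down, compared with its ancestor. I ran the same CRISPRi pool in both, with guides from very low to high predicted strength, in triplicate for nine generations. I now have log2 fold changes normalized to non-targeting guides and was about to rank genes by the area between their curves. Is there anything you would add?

Keep that ranking, and add a comparison of fitted fitness at zero predicted strength. Some housekeeping genes will be so sensitive in the ancestor that most guides cause maximal depletion in both strains. Greater fragility in your producer then appears only among the mildest guides and barely registers as area.

With strength scaled from 0 to 1, fit sigmoids that allow a negative midpoint and a nonzero intercept. Retain curves that are low throughout. For each gene, compute f_producer(0) − f_ancestor(0) alongside the average difference, using the lowest shared strength if zero is poorly covered. Values below zero flag the producer as more vulnerable.

Bootstrap paired guides and replicates for 95% intervals, and correct for false discoveries across both scores. Report every gene that passes either test, with its direction and the test it passed.

For intercept hits, check that multiple mild guides concur at detectable counts, then retest with mild, strong and non-targeting guides. Where even the mildest saturate in both strains, you need an earlier sample to decide.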